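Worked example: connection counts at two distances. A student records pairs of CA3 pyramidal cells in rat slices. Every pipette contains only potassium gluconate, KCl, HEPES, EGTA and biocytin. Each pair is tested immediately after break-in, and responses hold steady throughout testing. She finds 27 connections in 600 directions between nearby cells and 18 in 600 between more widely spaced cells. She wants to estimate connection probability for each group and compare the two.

Divide connections by tested directions and compare the groups in the ordinary way. The estimates are 27/600, or 4.5%, and 18/600, or 3.0%, giving a ratio of 1.5. Obtain intervals by resampling whole animals, because pairs from one rat are not independent. With counts this small, the interval for the ratio may well include one.

Such fractions need more scrutiny when pipettes carry ATP and GTP. Solution expelled during the approach may then suppress excitatory transmission before recording starts, so that technically excellent recordings miss most connections. That situation calls for interleaved slices patched with and without nucleotides before a low rate is attributed to the circuit.

This student's recipe contains neither compound, so her pipettes cannot have delivered them to the tissue, and there is nothing to remove in a control. Her steady responses also give no sign of rundown during testing. She should report both estimates with their counts, distances and solution, noting as usual that slicing cuts some axons and that very weak responses can escape detection.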